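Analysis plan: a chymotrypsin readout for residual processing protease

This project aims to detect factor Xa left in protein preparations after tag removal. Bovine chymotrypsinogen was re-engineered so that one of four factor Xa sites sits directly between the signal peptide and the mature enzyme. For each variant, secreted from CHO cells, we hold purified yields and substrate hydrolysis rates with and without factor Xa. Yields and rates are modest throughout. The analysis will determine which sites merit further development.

No site will be rejected on these data, because constructs lacking an acidic propeptide can yield little activatable enzyme even with a good site. We will rebuild each as signal peptide, trypsinogen's acidic enterokinase propeptide, factor Xa site and mature enzyme, so that cleavage exposes the exact mature N-terminus. Both versions will be assayed together without enterokinase, with yield and activity per milligram reported separately. If both measures improve, we will rank sites using the rebuilt constructs. Evidence for the benefit covers only trypsin and granzyme B, so this pairing also checks whether it transfers.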